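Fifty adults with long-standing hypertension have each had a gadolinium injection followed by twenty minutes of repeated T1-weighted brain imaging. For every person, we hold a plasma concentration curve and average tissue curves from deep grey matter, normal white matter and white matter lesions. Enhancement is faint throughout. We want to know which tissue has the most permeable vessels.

Begin with one voxel. Its plasma fraction, vp, contributes vp × Cp to the measured concentration, where Cp is plasma concentration. Contrast also crosses walls of permeability P and surface S per tissue volume, at rate P × S × Cp. With slow leakage and negligible return,

Ct = vp × Cp + PS × ∫Cp dt.

Dividing by Cp gives the Patlak line, with slope PS and intercept vp. Doubling either P or S doubles the slope, so ranking slopes cannot rank permeability.

The intercept offers a rough measure of vascularity. Therefore fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, refit without vp, and report regional vp, its effect and both sets of contrasts with confidence intervals.

For cylinders of radius r, however, S is proportional to vp/r. At equal vp, doubling radius halves surface and conceals doubled permeability. Lesions can have fewer, wider vessels, so a contrast that vanishes leaves higher permeability possible, while one that persists only suggests it.

Geometry does not determine whether lesion vp rises or falls. Laboratories disagree, so check yours.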